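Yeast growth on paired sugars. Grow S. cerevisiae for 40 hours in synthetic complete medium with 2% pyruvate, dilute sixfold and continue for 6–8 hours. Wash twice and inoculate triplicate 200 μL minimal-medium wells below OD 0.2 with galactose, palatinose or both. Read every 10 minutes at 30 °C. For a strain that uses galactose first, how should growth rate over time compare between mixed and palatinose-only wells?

Growth rate is the slope of log OD against time, so each period of growth on a sugar appears as a peak, and a pause to make new enzymes appears as a trough. Galactose use requires the GAL genes, while palatinose use requires a MAL-regulated transporter and isomaltases. A strain that prefers galactose holds back the palatinose system until galactose runs low.

Pyruvate is a respiratory carbon source that induces neither system and does not impose glucose repression. Could its after-effects still delay palatinose use enough to create two phases? The dilution returns cells to active growth, and the washes remove leftover medium. Any remaining adjustment would appear as an initial lag, and the palatinose-only wells share it because they receive the same inoculum. It would not explain a pause that comes after several divisions on galactose, so the preparation leaves the comparison sound.

The palatinose-only wells should show a lag while their enzymes are induced, followed by one main peak in growth rate that falls as the sugar is exhausted. The mixed wells should show two peaks. They first track the galactose-only wells, slow as galactose runs out, and then speed up again on palatinose, usually to a lower rate than at first. Growth on palatinose is therefore postponed in the mixture, with the trough marking the switch, and more starting galactose will push that switch later.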